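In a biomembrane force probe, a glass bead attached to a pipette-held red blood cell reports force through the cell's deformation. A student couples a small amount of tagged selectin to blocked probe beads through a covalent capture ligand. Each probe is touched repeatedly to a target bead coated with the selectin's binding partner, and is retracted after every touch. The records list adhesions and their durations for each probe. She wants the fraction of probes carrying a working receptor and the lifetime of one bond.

A pull ends when either the bond or the receptor's anchor fails, and the two look alike in the trace. Their consequences differ, however. A covalently held receptor remains for the next touch, whereas one adsorbed to the blocking layer can leave with the target. This is the probable reason that even well-blocked beads can adhere once and never again. Scoring any adhesion overcounts working probes, and because failure rates add, mean lifetime falls to 1/(bond rate + anchor rate).

1. Isolate the adsorbed population. Omit the capture ligand, but block, add the complete tagged selectin, wash and test as usual. Bare or tag-coated probes have no selectin to lose and cannot substitute.

2. Select for persistence by requiring at least two loaded adhesions. If the control probes meet that standard, wash more or require more. List lone adhesions separately and discard their durations, keeping those probes in the total.

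3. Allow enough touches. With adhesion probability p, estimated from repeating probes, n touches give fewer than two adhesions with probability (1 − p)^n + np(1 − p)^(n − 1). Choosing n = 6/p keeps this below 2%. Confirm that the touches make contact.

4. Convert the qualifying fraction f to occupancy. Random loading leaves exp(−λ) of probes empty, so λ = −ln(1 − f). The multiply occupied share is 1 − λexp(−λ)/f. Dilute to f near 0.1, giving about 5%, and repeat the calculation with lone adhesions included as a cautious check.

5. Gather tens of adhesions per qualifying probe, and use durations only from probes that always detach in one step. The others still count toward f, and their share should be compared with the prediction.

This argument requires a receptor that survives pulling and rebinds readily, and it does not prove a monomer. Its experimental basis is qualitative and limited to one actin-binding protein, so confirm that your control probes almost never qualify.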